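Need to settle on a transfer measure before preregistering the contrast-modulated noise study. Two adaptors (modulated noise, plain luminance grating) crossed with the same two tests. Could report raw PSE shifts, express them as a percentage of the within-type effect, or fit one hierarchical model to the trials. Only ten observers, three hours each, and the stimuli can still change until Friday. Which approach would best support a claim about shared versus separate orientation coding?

Preregister the hierarchical model, with observer-level effects and lapses, and report its PSE shifts in degrees. Keep percentages secondary, because noisy denominators make them unstable.

1. Before Friday, give both stimuli the same noise background, using fresh samples with the same statistics. Noise versus plain gray may itself weaken transfer and mimic separate coding, which neither percentages nor the model would correct. Then match visibility, using equal multiples of detection threshold, since strength differences can mimic asymmetric transfer.
2. Linearize the display and use dynamic noise, since luminance artifacts can fake sharing.
3. Use adaptors at ±15 degrees and about 120 trials per pairing and direction, and pilot both within-type effects.
4. Specify both cross-type shifts and the adaptor-by-test interaction. Transfer supports sharing, a within-type advantage on matched backgrounds supports separation, and both together suggest partial overlap. Claiming no transfer or complete transfer needs a preset equivalence margin.

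If the model won't converge, fall back on the same contrasts using individual PSEs.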